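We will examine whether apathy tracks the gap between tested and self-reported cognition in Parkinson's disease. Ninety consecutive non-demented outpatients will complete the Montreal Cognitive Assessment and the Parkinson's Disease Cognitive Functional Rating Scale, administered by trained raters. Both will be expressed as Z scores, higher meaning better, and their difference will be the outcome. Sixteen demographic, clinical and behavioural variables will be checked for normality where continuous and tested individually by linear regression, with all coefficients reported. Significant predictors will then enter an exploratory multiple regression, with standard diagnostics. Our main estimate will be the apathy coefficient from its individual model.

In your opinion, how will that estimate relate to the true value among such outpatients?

Simple linear regression estimates the average change in an outcome per unit of a predictor. Here, the slope describes how the gap between tested and self-reported cognition changes with each point of apathy. Both cognitive measures are standardized and oriented the same way, so their difference is interpretable. If it is calculated as tested minus self-reported, a negative slope means that more apathetic patients rate themselves more favourably relative to their performance.

A sample of 90 might raise the question of small-sample bias. That is a real concern for methods such as logistic regression with few events, but a least-squares slope does not need a large sample to be unbiased. Provided the relationship is reasonably linear, it is centred on the population slope, and neither variable has to be normally distributed for that to hold. Ninety observations are ample for fitting one slope and an intercept. Modest samples do exaggerate effects when coefficients are reported only if significant, but the apathy estimate is specified in advance and will be reported regardless. The significance screen affects only the exploratory multiple regression.

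What the sample size does determine is precision. In standardized terms, the standard error will be roughly 0.1, giving a 95% confidence interval of about 0.2 either way. A true correlation of 0.3 would be detected about four times in five, while a weak one could easily be missed. Consecutive recruitment should make the sample reasonably representative of the clinic's non-demented outpatients.

In my opinion, the estimate will be approximately unbiased for the true unadjusted association between apathy and the discrepancy score among such outpatients. It is about as likely to fall above that value as below it, and should be reported with its confidence interval and the direction of subtraction.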